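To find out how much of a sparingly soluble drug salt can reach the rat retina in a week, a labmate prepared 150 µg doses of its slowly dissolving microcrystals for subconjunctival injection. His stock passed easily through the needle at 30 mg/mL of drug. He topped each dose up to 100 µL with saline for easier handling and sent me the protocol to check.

His result could understate the achievable retinal level severalfold. Although extra saline spreads crystals across more sclera, a compact deposit of the same dose can deliver more, perhaps because less is carried off by conjunctival vessels and lymphatics. He should skip the dilution and inject 150 µg ÷ 30 µg/µL = 5 µL posteriorly, after assaying test shots to verify the dose. This advice rests on little evidence, so he should keep a 100 µL group, differing only in saline, and compare retinal levels at day 7.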